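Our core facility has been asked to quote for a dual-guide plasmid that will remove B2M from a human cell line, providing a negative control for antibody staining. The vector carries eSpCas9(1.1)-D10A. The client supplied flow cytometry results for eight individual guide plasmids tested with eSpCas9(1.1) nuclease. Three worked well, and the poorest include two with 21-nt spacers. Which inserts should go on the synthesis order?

The order requires knowing the best pair, so start from what produces each signal. Nuclease knockout requires both HNH and RuvC to cut at one site. Paired D10A knockout requires only HNH, acting at two sites. A RuvC shortfall could therefore lower the first signal and spare the second, and a strong partner may also carry a weaker guide. The mechanism is uncertain, but neither a low nuclease score nor an unusual spacer length justifies exclusion.

Before ordering, co-transfect the nickase with every opposite-strand, PAM-out pair within roughly 100 bp, drawing on all eight guides. Use three independent replicates, constant total DNA, and non-targeting and single-guide controls.

Only transfected cells are edited, so observed loss is approximately background plus transfected fraction times pair efficiency. Rearranging gives efficiency = (day-10 knockout fraction − background) / day-3 transfected fraction.

Repeat the highest-scoring pairs, sequence across both nicks, and order the reproducible winner. Rescue is known from only a few targets, and this screen shows whether it occurs at yours.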